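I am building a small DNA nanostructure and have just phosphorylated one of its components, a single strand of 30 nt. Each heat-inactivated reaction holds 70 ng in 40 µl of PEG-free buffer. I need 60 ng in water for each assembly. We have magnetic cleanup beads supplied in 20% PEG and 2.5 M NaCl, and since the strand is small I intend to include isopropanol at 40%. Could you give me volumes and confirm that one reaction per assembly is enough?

You need more isopropanol and more DNA. Although 40% sounds generous, it leaves nearly all of a 30-mer in the supernatant. Binding falls steeply with length: at 7.5% PEG, half recovery takes about 39% isopropanol for 58 nt, 48% for 37 nt and 53% for 30 nt.

Work at 54.5%. For sample volume X and isopropanol percentage Q, the total volume is V = X/(0.625 − Q/100), which makes 500 µl here. Add 0.375V of beads (187.5 µl) to give 7.5% PEG, and QV/100 of pure isopropanol (272.5 µl). Pipette carefully, because falling a few points short costs much of the yield. Let the DNA bind, collect the beads, wash with ethanol and elute in water, saving the supernatant.

Even then, expect only about 60% back. Your minimum input is therefore 60/0.6 = 100 ng, so budget two reactions per assembly.

These estimates are for unmodified DNA and one bead formulation. First try your phosphorylated strand at 51.5%, 54.5% and 57.5%, recalculating the volumes each time, and compare input with eluate by fluorometry.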